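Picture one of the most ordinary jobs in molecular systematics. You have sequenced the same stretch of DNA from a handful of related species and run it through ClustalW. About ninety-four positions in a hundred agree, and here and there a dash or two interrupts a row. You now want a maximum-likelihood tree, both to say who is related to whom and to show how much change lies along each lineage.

The columns on your screen are estimates, and ClustalW tends to make too few of them. It pushes unrelated residues together, trading gaps for mismatches, and at this similarity it can do so while barely moving the summary statistics.

Now, modeling insertions and deletions sounds better than discarding them, and with correct columns and single-base events it is. But the model takes each column as homologous, with at most one insertion, so merged columns become fictitious history. Even here, expect the topological benefit to disappear or dip slightly below zero.

So ask what you want. For who is related to whom, start with gaps as missing. For a score that includes relative branch lengths, the indel model can stay about a tenth better, provided the gaps are very short.

The evidence is narrow, and it does not settle matters for structural alignments, phylogeny-aware aligners or richer indel models. To check your case, simulate similar families, erase the dashes, realign them your usual way, and see which treatment recovers the known trees from those rebuilt alignments.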